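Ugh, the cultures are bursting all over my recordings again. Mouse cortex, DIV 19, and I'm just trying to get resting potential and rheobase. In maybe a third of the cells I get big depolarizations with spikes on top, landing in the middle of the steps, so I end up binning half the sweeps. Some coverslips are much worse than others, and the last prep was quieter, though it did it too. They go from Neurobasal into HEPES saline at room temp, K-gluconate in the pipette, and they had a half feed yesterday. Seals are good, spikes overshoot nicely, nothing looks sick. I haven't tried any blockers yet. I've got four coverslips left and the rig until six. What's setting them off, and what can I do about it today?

Those are almost certainly spontaneous network bursts, which are normal at DIV 19. The neurons are so interconnected that a few firing can recruit the rest, and differences in density and inhibition would explain the variation between coverslips and preps.

For today, add 10 µM NBQX (or 20 µM CNQX) and 50 µM D-APV to the bath, doubling the APV if yours is the DL form. Add 10 µM gabazine too if you have it, but never alone, as it makes bursting worse. On the first coverslip, wash them onto a bursting cell, and it should go quiet within five minutes. Give the other three five to ten minutes in blockers before patching, and aim for about an hour on each.

Check your saline recipe as well, since magnesium below 1 mM or potassium around 5 mM encourages bursts. I'd use 2 mM magnesium, 2 mM calcium and 3 mM potassium. If you can't get blockers, 4 mM magnesium with 1 mM calcium usually calms things down, though changing divalents can shift threshold, so stick to one recipe. Skip TTX, since you need the spikes.

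If a cell still bursts in blockers, hold it at −70 mV in voltage clamp for a minute. Large barrages of inward current mean the block is incomplete, so check the perfusion or try a fresh aliquot. A quiet trace suggests an intrinsic burster, which you can note and keep. As a last resort, run each step three times, about ten seconds apart, and reject sweeps with a burst during them or in the preceding few seconds, because the afterhyperpolarization inflates rheobase.

Read resting potential at zero current soon after break-in, then find rheobase with 500 ms steps in 10 pA increments. Start the steps at a fixed delay of five to ten minutes after sealing, since the mechanical stimulus of patching may briefly lower threshold. Keep today's cells separate from the earlier ones in your analysis, since removing synaptic input can shift both measurements.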